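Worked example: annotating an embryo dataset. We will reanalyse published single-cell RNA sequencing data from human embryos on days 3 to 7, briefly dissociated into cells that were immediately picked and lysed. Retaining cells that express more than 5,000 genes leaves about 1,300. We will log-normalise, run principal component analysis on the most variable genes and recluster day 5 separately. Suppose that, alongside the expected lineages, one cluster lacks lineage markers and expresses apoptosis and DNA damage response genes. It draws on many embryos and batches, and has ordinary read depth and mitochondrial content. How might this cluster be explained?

A stress signature without lineage markers first suggests cells damaged during handling. However, these cells express over 5,000 genes with ordinary depth and mitochondrial content, and they recur across embryos and batches. Brief dissociation could induce immediate-early or heat-shock genes, but leaves little time to erase lineage transcripts and mount a DNA damage programme in just one subset. The state therefore most likely existed in the embryos. We annotate the cluster as damaged, uncommitted cells that are probably heading for elimination, consistent with the apoptosis normally seen in blastocysts. Aneuploidy from early mitotic errors is a plausible trigger, although this expression pattern establishes neither the cause nor the cells' eventual fate.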